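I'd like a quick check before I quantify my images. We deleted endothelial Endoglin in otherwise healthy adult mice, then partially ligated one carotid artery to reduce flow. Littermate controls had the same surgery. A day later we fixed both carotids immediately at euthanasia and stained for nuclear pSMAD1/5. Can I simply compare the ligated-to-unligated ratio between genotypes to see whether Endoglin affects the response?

A hasty result can overstate the need for Endoglin when it comes from starved cultures, where BMP9 and BMP10 are scarce. Your arteries carried the animals' own blood until fixation, so that artificial shortage is absent. Go ahead with your comparison.

Confirm deletion and comparable flow changes, then measure endothelial nuclear intensity blind to genotype. Calculate one ligated-to-unligated ratio per mouse and compare log ratios with a two-sided test. Show each artery's values as well, since deletion may shift the baseline. Report the result as Endoglin's effect one day after ligation.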